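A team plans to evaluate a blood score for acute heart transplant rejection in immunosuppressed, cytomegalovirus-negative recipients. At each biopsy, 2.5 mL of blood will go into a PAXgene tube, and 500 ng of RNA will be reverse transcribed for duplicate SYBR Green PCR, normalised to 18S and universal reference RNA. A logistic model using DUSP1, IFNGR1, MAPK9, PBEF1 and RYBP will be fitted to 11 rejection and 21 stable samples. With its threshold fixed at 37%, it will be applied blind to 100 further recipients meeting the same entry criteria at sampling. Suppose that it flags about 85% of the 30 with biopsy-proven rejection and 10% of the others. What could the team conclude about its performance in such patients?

Let's start with the 32 training samples. Five predictors for 11 rejections invites overfitting, so we would distrust performance measured on that set. But the model and threshold are fixed before we apply them blind to 100 new recipients. Any cost of overfitting is already included in the result we see, as is ordinary noise from the PCR and normalisation.

Next we might ask whether these transcripts report inflammation generally. Active cytomegalovirus could shift them and mimic rejection. However, both groups are cytomegalovirus-negative, and the validation patients meet that criterion at sampling. An occasional missed infection could account for a few false alarms, but those are already counted in the 10%. To manufacture the separation, hidden infection would have to occur in most rejecting patients and few others, which is implausible. It limits where we can extend the result, without undermining it here.

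Now we put in the numbers. We detect about 25 or 26 of 30 rejections and wrongly flag 7 of 70 other patients. At this 30% prevalence, about 78% of positive results are true and about 93% of negative results are correct. Those predictive values would move in a setting where rejection is rarer. At 5% prevalence, with the same sensitivity and specificity, only about 31% of positives would be true, while about 99% of negatives would be correct.

So the team can conclude that the score has passed an independent, blinded validation for detecting biopsy-proven acute rejection in immunosuppressed, cytomegalovirus-negative recipients like these. Sensitivity is about 85%, with a rough 95% interval of 68 to 95%, and specificity is about 90%, with a rough interval of 80 to 96%. That is useful discrimination, although it misses about one rejection in seven, and it does not by itself establish performance during cytomegalovirus infection or the safety of replacing biopsy.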